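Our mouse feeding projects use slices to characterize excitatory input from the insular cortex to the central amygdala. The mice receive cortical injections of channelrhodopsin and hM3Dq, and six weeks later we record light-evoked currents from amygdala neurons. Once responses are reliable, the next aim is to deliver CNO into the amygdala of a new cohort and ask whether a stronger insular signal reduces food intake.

An evoked current depends on transmitter release, which need not rise just because a receptor excites cell bodies. Terminal hM3Dq can lower that current, by something like a third at rat ventromedial prefrontal inputs to basolateral amygdala. Evidence is scant and laboratories report different outcomes, so establish the direction in our mice.

1. Remove the insula from each slice, so that CNO cannot act on source cell bodies.
2. Record at −70 mV in picrotoxin and aim for 100 pA, because submaximal responses can move either way.
3. Give two flashes 50 ms apart every 30 seconds. Dividing the second amplitude by the first helps identify reduced release, which usually raises this ratio.
4. Take five stable baseline minutes to exclude drift, then add 10 μM CNO and average the last five minutes.
5. Express the change as 100 × (CNO − baseline)/baseline. Use a two-sided test so that suppression is detectable.
6. Repeat in channelrhodopsin-only mice to reveal any receptor-independent drug effects.
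7. Begin feeding tests as an activation experiment only after a receptor-dependent increase, since otherwise their interpretation could be backward.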